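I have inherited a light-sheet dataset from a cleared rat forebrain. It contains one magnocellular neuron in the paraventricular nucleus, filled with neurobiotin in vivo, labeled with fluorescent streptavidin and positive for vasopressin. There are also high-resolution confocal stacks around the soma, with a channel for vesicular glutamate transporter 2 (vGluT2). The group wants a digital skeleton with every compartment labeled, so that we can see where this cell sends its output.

Ordinarily I would tag one neurite as axon and let the rest default to dendrite, but that could file real outputs under the wrong label. These cells can have two to four axon-like processes, so I might lose half to three quarters of the origins.

I will therefore leave every process from the soma and proximal dendrites untyped until I have reached its end, confirming each attachment plane by plane. Beaded fibers arcing past the fornix toward the median eminence are main axons, and there may be two. Their branches are collaterals. An independent process is axon-like if it contains vGluT2, runs far without tapering, or branches extensively into thin beaded strings. Short beaded twigs on dendrites stay unclassified.

Label can vanish at the stria medullaris, fornix or internal capsule, so I will search along those tracts and their targets, marking any link across a gap as inferred.

I will give minimum origin and branch counts by class, with and without the twigs. Few such cells have been described, so my stacks must decide whether this one has extra axons.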